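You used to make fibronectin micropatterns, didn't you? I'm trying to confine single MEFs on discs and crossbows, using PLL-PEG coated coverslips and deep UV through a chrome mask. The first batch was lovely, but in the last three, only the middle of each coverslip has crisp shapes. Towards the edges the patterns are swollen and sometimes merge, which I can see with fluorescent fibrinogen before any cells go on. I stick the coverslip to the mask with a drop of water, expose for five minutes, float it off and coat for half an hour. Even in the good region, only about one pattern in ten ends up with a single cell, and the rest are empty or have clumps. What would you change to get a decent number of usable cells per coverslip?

I haven't made them myself, but swollen patterns towards the edges strongly suggest a gap between mask and coverslip, which lets the UV spread. Since the first batch worked, residue or grit on the mask is my best bet. I'd fix that first, then the seeding.

1. Clean the mask with acetone and isopropanol, dry it with filtered gas, and give the chrome side five minutes of deep UV just before use. This makes it hydrophilic, so the water spreads evenly. Check the coverslips for dust and chipped edges too.
2. Use less water, roughly 1.5 to 3 µl for an 18 to 25 mm coverslip, with the PEG side against the chrome. Press gently and blot the excess, so the coverslip doesn't glide. If the edges still lift or dry out, use a vacuum holder.
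3. If swelling persists, compare three, four and five minutes of exposure with a warmed-up lamp. Overexposure is less likely because the centre is crisp.

Check a couple of coverslips with fibrinogen before committing cells. Defects that follow the coverslip edge wherever you place it indicate poor contact, while those tied to one mask location indicate dirt or damage.

Empty patterns alongside clumps suggest an aggregated suspension. Dissociate subconfluent MEFs thoroughly, pass them through a 40 µm strainer and confirm that they are single. Start at around 5,000 to 10,000 cells per cm² of dish, and rock crosswise, since swirling gathers them in the middle. Once they attach, usually in 15 to 30 minutes, rinse away floaters without letting the surface dry. Image after three to five hours, before many divide.

If single cells attach poorly, try fresh fibronectin at 20 to 25 µg/ml in bicarbonate buffer, pH 8.5, for an hour. If doublets dominate, seed fewer or use smaller patterns, around 1,000 to 1,500 µm². Random seeding gives at best about 37% singles, so a quarter is a good result.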